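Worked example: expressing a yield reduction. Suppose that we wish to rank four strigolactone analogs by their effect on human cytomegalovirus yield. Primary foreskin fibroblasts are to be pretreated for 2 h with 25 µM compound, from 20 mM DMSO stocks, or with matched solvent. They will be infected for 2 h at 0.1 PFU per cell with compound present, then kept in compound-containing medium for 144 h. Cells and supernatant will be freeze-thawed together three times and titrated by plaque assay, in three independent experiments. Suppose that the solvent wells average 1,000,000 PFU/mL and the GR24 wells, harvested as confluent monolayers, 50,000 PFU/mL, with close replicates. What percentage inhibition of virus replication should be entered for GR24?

Let's follow the virus from the cell that makes it to the plaque that we count. First we need living producers, and six days in 25 µM compound could lower yield simply by killing fibroblasts. To explain a twentyfold drop by cell loss, though, we would need to lose roughly 95% of them, and our GR24 wells are confluent at harvest. Confluence doesn't prove normal metabolism, so a parallel viability measurement would support any claim of selectivity, but wholesale killing doesn't fit. The DMSO is only 0.125% and is matched.

Next, progeny virus either stays with the cells or enters the medium. We harvest both together, so a change in release can't hide virus in a discarded fraction. Some infectivity decays at 37 °C, and some is lost on freezing or stays with debris, but both arms get the same handling, and similar fractional losses cancel. Could leftover inoculum set a floor under the treated titre? With roughly 100,000 cells in a millilitre, we added about 10,000 PFU, and after uptake and six warm days very little of that remains infectious.

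Finally, compound travels with the harvest into the plaque assay, where it might suppress plaques. To count a sample at 50,000 PFU/mL, we dilute it roughly a hundred- to a thousandfold. That leaves at most about 0.25 µM, and probably less, since GR24 hydrolyses in medium. Carryover is therefore unlikely to matter.

So we divide 50,000 by 1,000,000 to get 5% remaining, and we enter 95% inhibition for GR24. That is a twentyfold, or 1.3 log, reduction in infectious yield at 25 µM and 144 h, which we can compare directly with the other analogs under the same conditions.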